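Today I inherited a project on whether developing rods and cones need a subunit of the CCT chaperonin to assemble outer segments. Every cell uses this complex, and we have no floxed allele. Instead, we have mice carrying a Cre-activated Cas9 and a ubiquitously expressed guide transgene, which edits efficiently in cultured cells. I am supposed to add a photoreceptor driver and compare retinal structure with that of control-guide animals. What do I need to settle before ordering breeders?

The easy course is to order whichever Crx-Cre is available, but that could switch on Cas9 in tissues I need to leave intact. My guides are everywhere, so Cre determines where editing happens, just as it would with a floxed allele. The 12-kb promoter line reaches the pigment epithelium and parts of the brain. I could get whorled retinas in sickly pups and wrongly decide that photoreceptors need CCT to form an orderly layer.

I will therefore specify the 219-kb BAC-Crx-Cre and have the supplier confirm it. A tdTomato cross should light up photoreceptors and leave the pigment epithelium dark. I will also look at bipolar cells, which express Crx.

Editing may be mosaic, and inner retinal protein could hide the loss on a blot, so I will stain sections. At postnatal day 9, I will score layering by histology and disc formation by electron microscopy, since discs can fail within a well-ordered retina.

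I am extrapolating from limited evidence with floxed genes. Any whorls, stunting, or misaligned teeth will send me looking for editing outside the neural retina.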